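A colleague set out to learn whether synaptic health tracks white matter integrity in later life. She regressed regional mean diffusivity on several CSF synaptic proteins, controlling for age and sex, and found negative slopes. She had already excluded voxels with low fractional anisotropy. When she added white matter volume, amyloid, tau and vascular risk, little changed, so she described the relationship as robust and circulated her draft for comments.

The draft's checks leave one shared influence untested. A person with enlarged ventricles may have both more dilute CSF proteins and more fluid mixed into voxels counted as white matter. That person shows low protein and high diffusivity even if synapses and axons are unrelated. Mildly contaminated voxels pass an anisotropy threshold, and none of her covariates stands in for the ventricles.

She should regress total ventricular volume on intracranial volume, standardize the residual, and plot it against the proteins and diffusivities. She should then add it to every protein and region model, keeping the participants identical, since sensitivity can differ between markers. The revision should show both slopes with confidence intervals, plus the fraction lost, which is one minus the adjusted slope divided by the original. A larger p value alone may only mean lower precision. She should also rerun the models without cognitively impaired participants.

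Slopes that persist can be called independent of ventricular size. Those that fall substantially should be called inseparable from enlargement, bearing in mind that adjustment can remove true disease signal too.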